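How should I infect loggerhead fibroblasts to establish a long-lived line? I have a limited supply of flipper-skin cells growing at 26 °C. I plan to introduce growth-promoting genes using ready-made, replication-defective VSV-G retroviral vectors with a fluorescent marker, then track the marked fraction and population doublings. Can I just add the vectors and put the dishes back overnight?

Put them in a 37 °C incubator for that night. Your cells' normal 26 °C gives poor transduction with these vectors, so you would spend scarce material for few founders. Warm infection gets a vector into something like one cell in three. That is already known for loggerhead skin fibroblasts, so don't use up cells comparing temperatures.

With biosafety level 2 precautions, add the vectors to dividing cultures and hold them at 37 °C for 12–20 hours. Then exchange the medium and go back to 26 °C. Enough cells survive this treatment to found long-lived lines when the vectors carry growth-promoting genes.

Those same genes could hide a heat-induced arrest, so vigorous growth of your transduced cells won't show that the warming was harmless. Keep two sets of wells without vector, send one through the warm night, and leave the other cool. Use that pair to judge recovery, and do all your expansion and doubling counts at 26 °C.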